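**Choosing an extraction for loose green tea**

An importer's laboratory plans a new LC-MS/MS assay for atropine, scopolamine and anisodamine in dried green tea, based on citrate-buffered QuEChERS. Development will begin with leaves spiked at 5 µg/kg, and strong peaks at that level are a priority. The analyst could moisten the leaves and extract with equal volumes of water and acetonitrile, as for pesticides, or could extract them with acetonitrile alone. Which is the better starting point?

Acetonitrile alone is the better start. Although moistening is customary for dry samples, it gives smaller peaks from these spiked alkaloids, and the gap remains after 30 minutes of shaking. Protonated alkaloids may stay in the discarded water layer, or water may draw out compounds that suppress ionization. The choice does not depend on knowing which.

**Procedure**

1. Weigh 2.5 g of dry tea and add 20 mL of acetonitrile.
2. Vortex for 1 minute, then shake for 30 minutes.
3. Add magnesium sulfate (1 g), sodium chloride (0.25 g), trisodium citrate dihydrate (0.25 g) and disodium hydrogen citrate sesquihydrate (0.12 g).
4. Vortex and centrifuge.
5. Clean the supernatant with PSA sorbent and magnesium sulfate.
6. Concentrate twentyfold into methanol for injection.

Expect stronger spike signals, though not necessarily full recovery. Reproduce the complete procedure before altering solvent volume or shaking. Anisodamine gives a still larger peak with 10 mL of acetonitrile and no shaking, a combination worth trying later if that compound limits the assay.

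**Confirming the choice**

Process blank tea with and without water, leaving acetonitrile volume, salts and shaking unchanged. Under each condition, fortify one set of tubes before extraction and a second set at the final-extract stage, to the same nominal concentration. The quotient of their raw areas estimates the fraction surviving preparation, so a smaller quotient with water indicates extra loss. Smaller areas in the second set with water indicate extra suppression. Where neither is seen, water carries no penalty for spikes in that tea.

Fortified leaves cannot reveal how well either solvent frees alkaloids enclosed in tissue. Complete the comparison with naturally contaminated tea, using matrix-matched calibration for each extraction. Take the dry procedure forward to validation unless the combined results favor moistening.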